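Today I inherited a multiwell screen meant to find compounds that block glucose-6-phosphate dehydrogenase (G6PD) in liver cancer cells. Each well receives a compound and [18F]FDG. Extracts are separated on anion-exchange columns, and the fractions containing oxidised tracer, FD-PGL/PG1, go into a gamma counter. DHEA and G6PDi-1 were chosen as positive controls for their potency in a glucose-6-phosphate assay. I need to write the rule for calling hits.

A quick rule that low counts mean inhibition could reject my own positive controls. Either can drive uptake and FD-PGL/PG1 up, even when removing G6PD brings that product down. Potency on the natural substrate gives me no direction for the tracer. I will flag changes both ways and retest hits and controls against vehicle in lysates containing FDG-6-phosphate. First, though, I will deplete G6PD and hexose-6-phosphate dehydrogenase individually in intact cells, calling the signal G6PD-dependent only if G6PD loss reduces it. Reports are scant and mixed, so our cells need that check.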